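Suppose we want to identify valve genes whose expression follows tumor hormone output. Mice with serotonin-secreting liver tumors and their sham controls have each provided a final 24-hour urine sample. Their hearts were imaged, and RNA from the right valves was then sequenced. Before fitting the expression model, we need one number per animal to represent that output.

In these mice, urinary serotonin can rise with valve remodeling while its metabolite 5-HIAA hardly changes, making 5-HIAA a poor predictor.

If a mouse excretes amounts S of unconjugated serotonin and C of creatinine in volume V, their concentrations are S/V and C/V. Dividing cancels V, and taking logarithms turns fold changes into differences. The predictor is therefore x = ln[serotonin (nmol/L) ÷ creatinine (mmol/L)].

Evidence is sparse and varies across laboratories, so first verify that x exceeds sham values and follows right valve volume. Include group when modeling expression.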